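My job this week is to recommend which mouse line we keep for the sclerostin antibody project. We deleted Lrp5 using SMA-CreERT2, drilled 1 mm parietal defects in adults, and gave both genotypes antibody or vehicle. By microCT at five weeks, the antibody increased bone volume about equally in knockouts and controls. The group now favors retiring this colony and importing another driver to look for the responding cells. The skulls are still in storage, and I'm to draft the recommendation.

Retiring the line assumes those scans could have shown a lost response, and I doubt they could. Repair bone here is roughly 10% outer surface, 30% leading edge and 60% dural surface, and this driver mostly misses the last. Overall loss is the sum of each share times its fractional loss. Halving both targeted sites gives 0.1 × 0.5 + 0.3 × 0.5 = 0.2. If only 30% of the scanned bone is new, I'm looking for a 6% change, easily lost among mice. Cropping to the hole would throw away surface growth.

Here is what I need before recommending anything.

First, I'll map recombination in injured reporters given our deletion tamoxifen schedule, since a shorter tracing schedule might label different cells.

Second, before seeing any slides, I'll record new bone area in the labeled compartments as primary, with the poorly labeled one as an internal comparison.

Third, I'll decalcify the five-week skulls with both surfaces preserved, section sagittally through each defect center and stain with H&E. Every sample gets the same flank, 0.5 mm unless trial sections show new bone beyond it.

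Fourth, I'll distinguish new from old bone by cement line, staining and collagen alignment, because density separates them poorly. I'll trace three areas: above the old outer cortex, beyond the cut edge and under the old inner cortex. Each gets averaged per mouse.

Fifth, I'll compare genotypes within each compartment and test the genotype-by-treatment interaction across all four groups. That interaction addresses whether deletion changes the antibody response. Total new bone and microCT stay secondary.

Finally, I'll check any losses against the reporter map. A blunted response at labeled sites argues for keeping the line. A preserved response there, with tight intervals, supports switching, while wide intervals call for more mice. Unchanged dural bone cannot tell me whether those cells need Lrp5.

The shares rest on limited evidence, so I'll remeasure them in our controls, especially if drilling damaged any dura. The colony stays for now.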